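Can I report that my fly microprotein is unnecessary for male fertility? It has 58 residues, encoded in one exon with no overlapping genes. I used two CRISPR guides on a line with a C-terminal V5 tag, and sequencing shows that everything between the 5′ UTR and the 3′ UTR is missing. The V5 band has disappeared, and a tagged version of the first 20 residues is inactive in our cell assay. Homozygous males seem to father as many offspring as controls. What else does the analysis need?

Most people would confirm the genotype and compare offspring counts with matched controls, and that is the right approach here.

Extra work is needed when an allele has a premature stop that leaves the beginning of the protein intact. The leftover peptide may function even though a tagged copy does not, so you have to compare the untagged allele with one that makes nothing. Your sequencing shows that the whole coding region is absent. Your flies already make nothing from it, and the behavior of the tagged fragment does not affect your conclusion.

You can follow the usual steps.

1. Genotype the males you test. Use PCR across the junction and a second reaction inside the coding region, with parental DNA as a positive control, to confirm that no intact copy remains.
2. Choose controls with the same genetic background and an intact, untagged gene. Match them for age and rearing conditions.
3. Cross individual males to the same number of virgin wild-type females for a fixed period, running both genotypes together. Repeat this with independently reared batches.
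4. Count adult offspring without knowing the father's genotype. Treat each male as one replicate, and keep sterile males in the record.
5. Report the proportion of fertile males and the ratio of mean offspring counts, mutant divided by control, with confidence intervals that account for batch. Check that the intervals exclude a reduction you would consider meaningful, since a nonsignificant difference from a few vials says little.

If the counts hold up, write that the protein is dispensable for male fertility under the conditions tested. State the temperature, male age and mating scheme, and give the deletion breakpoints so that readers can see the allele is null. You do not need to build another one.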